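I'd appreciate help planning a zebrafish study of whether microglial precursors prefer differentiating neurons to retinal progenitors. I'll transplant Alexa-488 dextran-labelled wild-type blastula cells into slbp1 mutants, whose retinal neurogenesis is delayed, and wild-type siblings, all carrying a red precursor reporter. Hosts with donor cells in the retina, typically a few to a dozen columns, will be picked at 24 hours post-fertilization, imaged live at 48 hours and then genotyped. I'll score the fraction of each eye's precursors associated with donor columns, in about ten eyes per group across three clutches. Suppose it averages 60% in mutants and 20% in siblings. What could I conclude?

The fraction of precursors touching donor columns depends partly on how much of the retina those columns occupy, and your grafts will vary several-fold. To explain 60% versus 20% by chance contact, though, donor tissue would have to cover roughly three times as much of the retina in mutants, consistently across clutches. You use the same donor cells and pick hosts before genotyping, so large and small grafts should fall into both groups, and averaging ten eyes makes such an imbalance unlikely. Somewhat smaller mutant eyes could raise coverage a little, but a few to a dozen narrow columns would still be a minor part of the retina. Graft size should mainly add scatter, which you can display by plotting each eye's score against its column number.

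Provided the difference is consistent across clutches, you could conclude that precursors preferentially associate with wild-type columns when the surrounding retina is delayed in neurogenesis. In siblings, donor and host tissue differentiate together, so the 20% gives you a baseline for columns with no particular advantage, and it also controls for transplantation and the dextran label. In mutants, the donor columns should be islands of differentiating neurons among progenitors, and they collect three times that share.

That is good support for a preference for differentiating, neurogenic retina over progenitors. Whether precursors are drawn to those columns or simply stay longer once there would be a question for time-lapse imaging.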